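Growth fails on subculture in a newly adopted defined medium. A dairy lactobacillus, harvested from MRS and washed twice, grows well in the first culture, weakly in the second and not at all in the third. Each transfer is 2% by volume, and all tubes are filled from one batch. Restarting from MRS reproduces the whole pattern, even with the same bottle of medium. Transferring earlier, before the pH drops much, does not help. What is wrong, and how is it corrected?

The medium most likely lacks a growth factor that the strain needs in trace amounts. Washing removes MRS but leaves the cells' internal reserves, which support the first culture and are then diluted about 50-fold with each full passage. Recovery from MRS in the same bottle argues against progressive spoilage, and the failure of earlier transfers argues against acid injury.

The main candidates, likeliest first, are these:

1. A vitamin is missing, degraded or in an unusable form. Check riboflavin, pantothenate, nicotinic acid, thiamine and B6 (about 1 mg/l each), plus folate, biotin and B12 (0.01 to 0.1 mg/l). Supply B6 as pyridoxal or pyridoxamine, since many lactobacilli use pyridoxine poorly. Some dairy strains also need pantethine. Use fresh, filter-sterilised stocks protected from light.
2. There is no oleate source. MRS supplies this as Tween 80, so add 1 g/l if your recipe omits it.
3. Nucleic acid precursors are lacking. Try adenine, guanine, xanthine and uracil at 10 to 20 mg/l each, plus thymidine, as some strains require a deoxyribonucleoside.
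4. Metals are too low. Aim for about 200 mg/l magnesium sulfate heptahydrate and 20 to 50 mg/l manganese sulfate monohydrate.

To distinguish them, inoculate washed cells from the first defined culture into medium with each group added separately, all four together, nothing added, and 0.2% yeast extract plus Tween as a positive control. Carry each through two more transfers, then split whichever group rescues growth. If only the combination works, omit one group at a time.

If only the yeast extract control grows, check the amino acids, especially cysteine, tryptophan, glutamine and asparagine, and try an enzymatic casein digest to test for a peptide requirement. Failing that, switch to a published defined medium for your species.

Accept the correction once growth rate and final OD hold steady for at least five transfers.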